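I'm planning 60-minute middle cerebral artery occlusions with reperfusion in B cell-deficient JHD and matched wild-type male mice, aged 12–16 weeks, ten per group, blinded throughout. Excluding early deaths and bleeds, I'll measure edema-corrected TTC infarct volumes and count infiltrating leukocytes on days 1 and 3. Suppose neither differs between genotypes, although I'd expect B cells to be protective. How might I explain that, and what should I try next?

Consider what you would see if B cells did little in the first three days. TTC reports dehydrogenase activity in living tissue, whose early loss depends mostly on blood flow, excitotoxicity and microvascular injury. The infiltrate is mainly myeloid, with few B cells. Both readouts would match between genotypes, just as you suppose.

Could the stain hide protection? Infiltrating cells also reduce TTC, but they would have to recolour a sizeable region, which is unlikely by day 3 and less likely on day 1. Exclusions could matter more, since losing the worst strokes from one genotype would make survivors look alike. That would take a lopsided loss of several mice, so similar death and bleed counts would dismiss it.

JHD mice also lack B cells and antibodies for life. Compensation, or losing harmful antibodies along with protective cells, could conceal an effect, but would require fairly close cancellation at both times. It is testable, though less economical than there being little effect.

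I would conclude that B cells have no major net influence on acute infarct size or infiltration in this model, while a modest effect remains possible. Next, try anti-CD20 depletion in adult wild types against an isotype control, and transfer B cells into JHD or Rag1-deficient mice, confirming both by flow cytometry. If those are also neutral, move to behaviour and histology over two to eight weeks, when B cells have had time to accumulate and influence recovery.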